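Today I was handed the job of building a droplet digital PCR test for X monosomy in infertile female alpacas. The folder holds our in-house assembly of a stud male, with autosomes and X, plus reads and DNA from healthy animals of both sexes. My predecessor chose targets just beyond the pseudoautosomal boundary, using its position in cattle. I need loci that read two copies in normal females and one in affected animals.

Read depth follows copy number, whatever name a sequence has been given. Healthy females should have twice the male depth on X-specific DNA, equal depth on pseudoautosomal DNA, and almost none on Y.

I need to allow for that third outcome. The stud's Y reads went into this assembly, and megabases could be sitting in its X. A cattle boundary cannot tell me that, and a target there would read zero even in fertile females.

So I will scale each animal to its autosomes, keep the zeros, and plot S = 1 − (mean female depth / mean male depth) in windows along the X. I want targets well inside a stretch near −1. Anything above about 0.7, or under 30% of male depth in females, goes on a candidate Y list for confirmation by male-specific PCR. True Y can score lower, so I will not rescue ambiguous windows.

Before testing patients, I will require each assay to give two copies in healthy females and one in males, since primers might recognise both sex chromosomes.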